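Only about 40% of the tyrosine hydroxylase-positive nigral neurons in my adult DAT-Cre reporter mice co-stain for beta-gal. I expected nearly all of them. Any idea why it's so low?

My best bet is that you're under-detecting the reporter. DAT-Cre normally recombines in nearly all nigral dopamine neurons, but beta-gal from R26R is often weak and punctate in adult neurons, so it's easily missed beside bright TH. Try a short postfix (2 to 4 hours in 4% PFA), a 48 hour primary incubation at 4°C and tyramide amplification. Score confocal stacks against a Cre-negative control. If labeling fades toward the middle of the section, antibody penetration is limiting, so use thinner sections and 0.3% Triton.

The next possibility is incomplete recombination, which is more plausible with a transgenic driver than with the knock-ins. Check which line you have, since 40% would be unsurprising for a CreER version with modest tamoxifen dosing. Cre staining will show whether the driver is expressed in the negative cells.

The quickest first check is overnight X-gal on lightly fixed sections, followed by TH immunostaining with light DAB development. If most TH cells contain a blue dot, the antibody stain was the problem.

If it stays near 40%, cross to Ai14. Nearly complete tdTomato labeling would implicate the lacZ reporter, while continued patchiness means changing drivers, with DAT-IRES-Cre a good choice.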